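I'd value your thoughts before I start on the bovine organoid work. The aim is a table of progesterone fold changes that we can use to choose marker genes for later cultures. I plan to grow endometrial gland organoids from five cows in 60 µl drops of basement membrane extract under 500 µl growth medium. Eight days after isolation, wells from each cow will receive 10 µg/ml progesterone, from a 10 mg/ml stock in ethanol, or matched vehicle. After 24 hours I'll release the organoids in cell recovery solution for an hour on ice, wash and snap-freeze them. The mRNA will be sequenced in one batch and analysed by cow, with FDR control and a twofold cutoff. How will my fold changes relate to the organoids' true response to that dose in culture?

From the cells' perspective, treatment begins with the arrival of about 32 µM progesterone and 0.1% ethanol. The small, lipophilic steroid should cross the gel drop within a few hours at most. Some will bind protein or plastic, but the dose is so far above that needed to saturate its receptor that the cells should remain exposed throughout the 24 hours.

The ethanol, at roughly 17 mM, could alter a few transcripts. However, the control cells experience the same amount, so its direct effect cancels in the comparison. To distort the table, it would have to change the response to progesterone itself substantially. At this commonly tolerated concentration, an interaction approaching twofold is unlikely for more than an occasional gene.

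The cells next spend an hour without hormone while their matrix dissolves. At 37°C, that could allow short-lived transcripts to decay and a detachment response to develop. On ice, transcription and mRNA turnover both slow greatly, so the profile accumulated over the previous day is largely held in place even as progesterone washes out. Any small handling response is shared by both groups. Provided the washes stay cold and paired wells are handled together, the cells are frozen in essentially the state of interest.

The fold changes should therefore be a good estimate of the organoids' true 24-hour response to that dose, in both direction and approximate size, and the plan can proceed as written. The twofold cutoff will omit modest responses, and genes that only just pass may show somewhat smaller changes on repetition. The best markers will be well-expressed genes with large changes that are consistent across the five cows. They will apply to later cultures at the same dose and conditions, since 10 µg/ml is far above physiological levels.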